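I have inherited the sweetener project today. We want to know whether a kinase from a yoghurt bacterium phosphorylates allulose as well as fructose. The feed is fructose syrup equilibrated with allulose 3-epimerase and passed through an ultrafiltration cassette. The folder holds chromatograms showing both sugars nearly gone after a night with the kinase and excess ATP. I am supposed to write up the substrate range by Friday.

Normally I would count each vanished sugar as a substrate, but that assumes the two could no longer interconvert. If a trace of epimerase got past the cassette, a kinase that only takes fructose would pull the allulose down too. Overnight is plenty of time. The evidence for such carryover comes from one sugar-nucleotide system, so I need to test our own feed.

Simply incubating it would tell me nothing, as it is already at equilibrium. I will add extra fructose, leave out the kinase and see whether allulose rises overnight. If it does, I will remove the activity by another route, confirm that the sugars are intact and repeat the test.

The deciding experiment is cheap, because both sugars are sold pure. Each gets its own kinase reaction, with no epimerase ever added, and a kinase-free blank. I will sample early and late, identify the sugar phosphates and balance them against sugar lost and ADP formed. Allulose goes into Friday's report as a substrate only if it yields allulose phosphate directly.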